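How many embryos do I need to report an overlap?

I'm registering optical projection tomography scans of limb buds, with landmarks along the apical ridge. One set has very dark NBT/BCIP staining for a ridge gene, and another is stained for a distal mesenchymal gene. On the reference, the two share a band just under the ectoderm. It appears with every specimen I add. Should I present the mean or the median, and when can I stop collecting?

About four or more is usual, and the median is the cautious choice, but no sample size will validate this band. It is probably an artefact common to all your ridge specimens.

Open their autofluorescence scans and look for a missing ridge. Heavy NBT/BCIP masks it, depriving the registration of its guide. People often assume this would displace the signal outward and separate the domains. It actually ends up in the mesenchyme, right where your band is.

Stain fresh embryos for the ridge gene using a peroxidase-conjugated antibody and fluorescent tyramide, skipping glutaraldehyde to keep background down. Align the anatomy first, check it, and reuse that transformation for the signal. Also process two markers known to lie on opposite sides of the tissue boundary. If your band is about as thick as their overlap, you haven't resolved it.

Expect some overlap to survive. The improvement hasn't been quantified, and warping remains unreliable for thin neighbouring layers, so coexpression needs confirming with sections or double labelling. If you can't restain, report the broad domains and label the band as probably artefactual.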